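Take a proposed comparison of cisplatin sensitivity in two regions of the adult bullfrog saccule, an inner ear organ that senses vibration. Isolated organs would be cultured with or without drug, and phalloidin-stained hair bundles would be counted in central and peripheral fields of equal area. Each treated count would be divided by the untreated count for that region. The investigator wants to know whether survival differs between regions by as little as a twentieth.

A bundle count B includes cells with bodies and any bundles lacking them. If the latter make up a fraction f, cells with both parts number B(1 − f). For treated tissue t and untreated tissue u, retention in each region is therefore:

S = (Bt/Bu) × (1 − ft)/(1 − fu).

The planned calculation assumes that the second factor is one. Yet in newborn CD-1 mouse cochlear explants, 5 μM cisplatin for 48 hours leaves somewhat under a tenth of outer hair cells with bundles but no detectable bodies. Frog saccules could behave differently, but anything comparable concentrated in one region could mimic or mask the difference sought.

Measure f in both regions of a few treated and untreated organs. Stain with phalloidin, a body marker such as anti-myosin VIIa, and a nuclear dye, then focus beneath each bundle. Where an unlabeled cell has a healthy nucleus above the supporting layer, try a second body marker.

Keep the bundle ratios if the fractions are similar or well below a twentieth. Otherwise, count only cells with both parts in every field.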